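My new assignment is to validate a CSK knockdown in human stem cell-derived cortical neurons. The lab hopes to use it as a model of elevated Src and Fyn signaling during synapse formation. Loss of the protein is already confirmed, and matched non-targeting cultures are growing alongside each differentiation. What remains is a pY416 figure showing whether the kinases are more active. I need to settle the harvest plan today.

Where should I expect the change? Adaptors such as Pag1 bring Csk to the plasma membrane, while some Fyn sits near the nucleus with little Csk to lose. A whole lysate blends these pools and could look flat despite real activation. Immunoprecipitating the kinases would blend them too. I need to enrich the kinase attached to surface proteins.

1. I will handle knockdown and control in pairs, rocking intact cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then washing twice with 50 mM glycine in PBS.
2. I will scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. This choice matters most, because the kinases carry no biotin and hot SDS would separate them from their labeled partners.
3. After an hour on ice, I will sonicate, spin at 5,000 × g for five minutes at 4°C, and save some supernatant as input.
4. The remainder gets an hour with streptavidin-Sepharose at 4°C, followed by thorough washes in 50 mM Tris, 150 mM NaCl and 2 M urea.
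5. I will boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT, then probe pY416 on one membrane, using unsaturated loads in constant proportions.
6. I will calculate R = pull-down pY416 / input pY416, divide each knockdown R by its control R, and test those values against one with a one-sample t test.

I should show both signals separately, since cell-wide activation could leave R unchanged. My controls will be unbiotinylated cells, a cytosolic leakage marker and a streptavidin blot. Total Src and Fyn in the pull-down will distinguish phosphorylation from recruitment. L1-CAM and N-cadherin are poor normalizers because their surface levels can rise.

This will miss kinase that detaches, and pY416 cannot separate Src from Fyn. Support is limited to mouse neurons, so a pilot must establish my effect size and replicate number.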